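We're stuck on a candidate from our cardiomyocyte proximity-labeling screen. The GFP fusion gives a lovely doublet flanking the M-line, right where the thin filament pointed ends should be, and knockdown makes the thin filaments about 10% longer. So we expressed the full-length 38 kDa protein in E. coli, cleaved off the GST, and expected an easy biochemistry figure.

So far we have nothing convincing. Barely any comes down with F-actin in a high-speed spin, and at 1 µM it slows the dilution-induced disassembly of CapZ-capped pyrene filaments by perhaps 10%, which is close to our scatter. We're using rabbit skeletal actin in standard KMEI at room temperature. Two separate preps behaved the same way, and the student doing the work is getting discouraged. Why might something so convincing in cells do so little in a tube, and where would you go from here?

I'd test pointed-end growth next. A capper can block subunit addition at far lower concentrations than it needs to slow subunit loss, and longer filaments after knockdown would fit that, though only an elongation assay will tell. The pelleting result shouldn't discourage your student either, since one molecule per filament end is barely detectable on a gel.

I'd work through these possibilities in order:

1. It mainly blocks growth. Incubate seeds (0.8 µM F-actin, 8 nM CapZ) with 5 nM to 5 µM candidate, add 2 µM monomer (8% pyrene labeled), and fit normalized initial slopes for half-maximal inhibition. Titrate Tmod1 alongside, and include unseeded controls, since nucleation could mask inhibition. Report growth and disassembly potencies separately.
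2. It needs coated filaments. Cardiac pointed ends carry tropomyosin, and even Tmod1 caps far more weakly without it. Repeat both assays with striated muscle tropomyosin, keeping about 1 µM in the assay buffer, and titrate the candidate over the same range. Include tropomyosin alone and a Tmod1 positive control. If Tmod1 fails too, check the CapZ capping.
3. It acts through a partner. Helping Tmod1 or restraining leiomodin 2 could each explain longer filaments after knockdown. Add it to a half-inhibitory dose of Tmod1, and try pull-downs with both proteins and troponin.
4. The bacterial protein is misfolded or lacks a modification, which two identical preps wouldn't reveal. Check by gel filtration, then try insect or mammalian expression.

If all that is negative, add labeled protein to permeabilized cardiac myofibrils. A doublet would show that your prep can bind and that the purified system lacks something. Meanwhile, stain the knockdown cells for Tmod1, since its loss would favor the partner explanation.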